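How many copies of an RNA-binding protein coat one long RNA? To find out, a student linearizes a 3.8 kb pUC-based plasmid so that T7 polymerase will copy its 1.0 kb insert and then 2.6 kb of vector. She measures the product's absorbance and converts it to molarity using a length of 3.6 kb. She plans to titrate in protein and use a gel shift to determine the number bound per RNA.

1. What must she check before titrating?

She must check whether transcription crosses the pUC origin. Here it does, and roughly half the polymerases can stop there without any annotated terminator.

2. How would that affect her answer?

She would underestimate the number of RNA molecules and could mistake two RNA lengths for different binding states.

3. What should she change?

She should enlarge the insert until all 3.6 kb fits before the origin and cut there, or use an origin-free template. A denaturing gel should confirm one length before she titrates.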